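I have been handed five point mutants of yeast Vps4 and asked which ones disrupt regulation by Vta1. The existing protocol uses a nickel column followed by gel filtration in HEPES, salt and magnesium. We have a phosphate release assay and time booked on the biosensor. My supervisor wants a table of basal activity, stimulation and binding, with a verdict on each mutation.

These buffers contain no nucleotide, and mutants may tolerate that unequally. I could call a competent mutant dead or overlook a real defect. A few minutes in ATP before the assay cannot be trusted to erase that history.

So I will divide all six cell pellets, including wild type, before lysis. One half gets no added nucleotide, and the other gets 1 mM ADP in every buffer through gel filtration. Everything else stays identical. I will record yields using Bradford, since ADP absorbs UV.

A twentyfold dilution carries over 50 µM ADP, so I must match that in the other reactions. I need rates without Vta1 and with saturating Vta1, their ratio, and binding and dissociation with equal ATP in sample and running buffer.

Each mutant gets compared with wild type purified the same way, across independent preparations. Defects present in both conditions earn the firmest verdicts, and disagreements go into the table as two results. The evidence for this precaution comes from one enzyme, so I will not assume either preparation better represents the cell.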